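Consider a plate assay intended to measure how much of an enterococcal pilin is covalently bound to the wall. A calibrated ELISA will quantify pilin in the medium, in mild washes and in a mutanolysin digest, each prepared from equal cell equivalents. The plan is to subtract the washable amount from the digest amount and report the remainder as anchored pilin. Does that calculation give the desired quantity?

Start with what digestion can release. Let A be covalently anchored pilin, L be washable pilin, and T be unanchored pilin that resists washing. Assume, for this derivation, that these pools add and are detected equally.

The wash reads W = L, and the digest of a separate aliquot reads D = A + L + T. Therefore D − W = A + T, which equals A only when T is zero.

Blots of EbpC from sortase-free Enterococcus faecalis show that T need not be zero. An ELISA reads the same fractions, so it needs the same check.

Removing every sortase eliminates sortase-made anchors. Process that mutant alongside the wild type, confirming effective washes and no lysis. With M as the amount in the medium, calculate for each wash:

Shift = (M + W) in the mutant − (M + W) in the wild type.

Given comparable total pilin, a clear positive shift supports sortase-dependent anchoring, even when D stays large. It does not measure A, because pilin that loses its anchor could join T.

Report D − W as tightly cell-associated pilin released by digestion, and claim sortase dependence only with a shift.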